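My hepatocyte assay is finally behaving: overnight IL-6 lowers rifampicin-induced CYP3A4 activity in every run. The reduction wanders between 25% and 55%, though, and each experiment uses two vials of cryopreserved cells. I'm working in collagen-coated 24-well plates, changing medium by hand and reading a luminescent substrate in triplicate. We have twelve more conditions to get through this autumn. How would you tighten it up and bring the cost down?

I'd move to collagen-coated 96-well plates and put the savings into replication. At roughly 50,000 to 60,000 viable cells per well, a vial yielding five million fills the inner 60 wells comfortably. Fill the outer wells with buffer, and bridge with one run against your 24-well format.

An effect in every run means the assay works. For the spread, I'd tackle these in order:

- Reserve one induction-qualified lot for the whole autumn, because donors differ considerably in both responses. Confirm key findings in other donors afterwards.
- Standardise seeding, since patchy monolayers induce poorly. Remix the suspension frequently, photograph the wells, and exclude poor ones by a rule set beforehand.
- Fix the timing. Overnight can mean 14 or 20 hours while the enzyme is still declining. I'd use 10 µM rifampicin for 48 hours, with IL-6 for exactly the last 24, and constant dexamethasone and DMSO.
- Use single-use IL-6 aliquots with carrier protein. Titrate once from 0.1 to 30 ng/mL, then choose a near-plateau dose for reproducibility, or a mid-range one if your conditions might deepen suppression.
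- Change medium with a multichannel, a few columns at a time. Wash before adding substrate, preferably luciferin-IPA, and time that incubation exactly.

Transfer the supernatant to a white plate for reading, then run an ATP assay on the remaining cells to normalise for cell number. Express suppression against the same plate's rifampicin-only wells.

Your existing data will show where to concentrate. Scattered triplicates implicate seeding or handling, whereas tight triplicates with shifting means suggest lot, timing or IL-6.

Twelve conditions plus vehicle, rifampicin and rifampicin with IL-6 fit in 60 wells in quadruplicate, so three independent runs could take just three vials. Allow double if each condition needs its own IL-6-free control. If the small wells attach unevenly, 48-well plates still roughly halve your cell use.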